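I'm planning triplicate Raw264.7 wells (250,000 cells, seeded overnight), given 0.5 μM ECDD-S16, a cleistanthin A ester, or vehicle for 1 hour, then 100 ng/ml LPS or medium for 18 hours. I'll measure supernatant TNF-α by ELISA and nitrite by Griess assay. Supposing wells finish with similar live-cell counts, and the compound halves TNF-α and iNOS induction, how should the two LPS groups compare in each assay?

LPS activates TLR4 on Raw264.7 cells, driving TNF-α secretion within the first few hours and iNOS expression somewhat later. The ELISA measures the TNF-α that has accumulated in the medium. The Griess assay measures nitrite, a stable oxidation product of the nitric oxide made by iNOS. Both readings therefore reflect output per cell, summed over the number of cells and the 18 hours of stimulation.

That dependence on cell number is worth a thought with a cleistanthin derivative, since compounds in this family can be cytotoxic and killing cells would lower both signals. However, it would take a substantial loss of cells to mimic a halving, and your wells finish with similar live counts. The difference can be read as lower output per cell.

The ECDD-S16 plus LPS wells should therefore contain about half as much TNF-α as the vehicle plus LPS wells. Their nitrite should also be clearly lower, at roughly half the LPS-induced rise above background. That ratio may be a little less exact, because nitrite reports cumulative enzyme activity rather than the amount of iNOS itself.

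Both LPS groups should remain well above their medium-only controls, which should show low TNF-α and nitrite near the detection limit. Expect vehicle plus LPS to be highest in both assays and compound plus LPS to be intermediate, indicating partial suppression of the inflammatory response.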